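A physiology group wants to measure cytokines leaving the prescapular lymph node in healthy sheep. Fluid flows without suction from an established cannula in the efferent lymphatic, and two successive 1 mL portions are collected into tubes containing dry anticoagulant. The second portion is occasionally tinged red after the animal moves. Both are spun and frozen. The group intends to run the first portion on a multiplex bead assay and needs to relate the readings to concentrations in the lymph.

A recovered volume v at concentration C, mixed with buffer volume V, reads as M = Cv/(v + V).

When microliters from a node puncture are flushed into a milliliter, M is approximately Cv/V. Signal then depends on recovery, which is why a richer second needle pass can outperform a cleaner first one.

Here the cannula delivers undiluted lymph, so V = 0 and M = C, whatever volume is recovered. Switching portions gains nothing. Assay the first as planned, read concentrations from the standard curve, and multiply by any dilution made for the assay.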